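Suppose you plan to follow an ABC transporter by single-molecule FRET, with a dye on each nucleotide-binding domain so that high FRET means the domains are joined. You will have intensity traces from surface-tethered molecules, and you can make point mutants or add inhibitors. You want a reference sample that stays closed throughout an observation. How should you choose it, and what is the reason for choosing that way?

Measure closed dwell time as well as closed occupancy in three samples: the catalytic glutamate-to-glutamine mutant, vanadate-treated wild type and untrapped wild type.

The reason follows from how a trace arises. A molecule alternates between closed periods of mean length Tc and open periods of mean length To, so

closed occupancy = Tc / (Tc + To).

Whenever To is much shorter than Tc, occupancy approaches one. Neither a histogram nor a closed structure therefore gives Tc. Tethered bovine MRP1, in detergent at room temperature with saturating ATP and substrate, reopens after about 30 seconds and recloses within seconds, with or without the mutation. Yet the same mutation traps TmrAB.

The arithmetic is certain, but why the MRP1 lifetimes match is unsettled. Wild type spends most of its closed time after hydrolysis. The mutant might reopen without hydrolysis at a similar rate by coincidence, or tethering or missed brief openings might conceal a difference.

To obtain Tc, keep ligands present during imaging. For MRP1, use 5 mM ATP, 2 mM MgCl2 and 10 µM leukotriene C4, adding 1 mM orthovanadate to the vanadate sample. Vanadate holds ADP after hydrolysis, so it requires active enzyme, and it leaves some transporters mostly open.

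Record for several times the untrapped Tc by lengthening frames and lowering laser power. Photostabilized dyes last roughly 100 seconds at 300 ms frames, although some fast transitions are lost. Since either opening or bleaching ends a high-FRET period, their rates add:

1/Tc = 1/Tobserved − 1/Tbleach.

Measure Tbleach from irreversible losses, separately from reversible drops. Report molecules that never close, and omit them from kinetics.

Discard a mostly open candidate. Use a mostly closed one with an unchanged Tc only to locate the closed peak. Choose as your reference one that clearly outlasts untrapped wild type and covers your observation.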